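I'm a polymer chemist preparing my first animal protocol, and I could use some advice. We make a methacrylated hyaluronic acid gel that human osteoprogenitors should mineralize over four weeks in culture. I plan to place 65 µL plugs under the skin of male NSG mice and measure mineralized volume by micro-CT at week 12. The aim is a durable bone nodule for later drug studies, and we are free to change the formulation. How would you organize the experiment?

Add BMP-2 when you implant, starting at 22.5 µg in 40 µL fibrin glue per plug. Mineral made in culture is not a safe foundation for a week 12 endpoint. In GelMA carrying human osteoprogenitors, it disappears under mouse skin within roughly five weeks, and no bone forms without added BMP-2. With BMP-2, those implants gain mineralized volume for about two months and form bone with marrow, because the protein recruits and differentiates progenitors in tissue that does not normally make bone.

Persistence in hyaluronic acid is untested, so assume that your plugs need the same help, and measure their course. Include a few plugs without BMP-2, and scan them at baseline and weekly through week 12 at a fixed threshold. One late scan could not distinguish mineral that had faded from mineral that was never detectable. Scan the treated plugs at the same settings, and section them at the end, since a CT signal alone does not establish bone.

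Expect the untreated plugs to fade, and build the main cohort for your drug studies with BMP-2 in every plug.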